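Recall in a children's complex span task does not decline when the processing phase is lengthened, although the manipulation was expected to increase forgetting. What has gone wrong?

Quite possibly nothing has gone wrong. My best bet is that you lengthened processing without making it more attention-demanding. On the time-based resource-sharing account, recall depends on the proportion of time attention is occupied, so extra operations at the same pace may cost little, and slower pacing can even help. From about seven, children increasingly use pauses to refresh or rehearse. Try computer pacing, with more operations in the same interval.

Next, the actual delay may barely have changed, because children rushed, guessed or skipped the longer problems. Check this first by comparing processing accuracy and measured time from each item to recall. If accuracy falls below roughly 85%, simplify the problems and add practice.

The score could also be insensitive. Look for floor or ceiling effects, and rescore as the proportion of items recalled in position, since span scores are coarse. Finally, check whether the long condition always came second or used different memory items. If so, counterbalance the order and draw items from one pool. If children recall answers to a fixed mix of short and long sums, the more memorable short-sum answers tend to wait longer, which can mask forgetting. In that case, compare delays only between answers sharing both position and sum length.

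For the next run, I would use lists of three or four words and compare two simple judgements in four seconds, four in eight seconds, and four in four seconds after each word, piloting the fastest pace. A drop only in the last condition points to load. If all three match, with narrow confidence intervals and good processing accuracy, report the null.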